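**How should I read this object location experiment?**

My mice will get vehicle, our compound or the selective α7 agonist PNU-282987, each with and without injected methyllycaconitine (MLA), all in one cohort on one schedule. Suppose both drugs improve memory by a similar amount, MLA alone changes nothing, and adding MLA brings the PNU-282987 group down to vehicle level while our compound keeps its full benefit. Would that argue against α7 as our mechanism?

Look first at the PNU-282987 plus MLA group, because it tells you whether your blocker worked. A benefit that survives injected MLA is ordinarily inconclusive, since 10 mg/kg appears to occupy just a sixth or so of mouse brain α7 receptors, for all its potency in vitro. Outcomes vary by lab, which is why each regimen needs checking against a known agonist.

In your scenario, the same regimen erases a comparable α7 benefit in the same experiment. You would have no need to switch to a high-occupancy blocker such as NS-6740. Go ahead and report evidence against α7 mediation.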